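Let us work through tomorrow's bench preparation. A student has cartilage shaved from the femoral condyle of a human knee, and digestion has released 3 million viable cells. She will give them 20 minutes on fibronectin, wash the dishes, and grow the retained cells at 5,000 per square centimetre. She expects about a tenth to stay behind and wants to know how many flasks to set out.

Before multiplying, ask whether the attachment figure belongs to the tissue. One tenth can be badly wrong when it is borrowed for fresh human nasal septum, where about half the cells may stick and you can run short of flasks fivefold. Her cells came from a knee. That is articular cartilage, the very tissue the 10% figure describes, so she can use it as planned.

Three million times 0.10 gives 300,000 attached cells. Divide by 5,000 cells per square centimetre and you have 60 square centimetres. One T75 provides enough room, and she can keep a spare on the shelf. There is no reason to scale up her order using a septal yield.

Attachment does differ among laboratories, with digestion, coating and washing all playing a part, so she should make the routine check tomorrow. She pools the supernatant and washes, counts them, and subtracts that count from 3 million. Because cells lost in handling look attached in that sum, she also counts a few microscope fields. Then she carries on with the culture.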